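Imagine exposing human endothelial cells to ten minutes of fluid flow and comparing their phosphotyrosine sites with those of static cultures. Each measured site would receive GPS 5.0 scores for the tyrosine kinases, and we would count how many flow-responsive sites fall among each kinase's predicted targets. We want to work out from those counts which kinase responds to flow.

Each count comes from a set of sites scoring above a threshold. For two kinases, write their responsive counts as c + x and c + y, where c counts sites predicted for both. Only x and y offer evidence for one kinase over the other.

Now take their complete target sets, and let r be the number of unshared sites per shared site. The shared fraction of their combined targets is 1/(1 + r). Raising the threshold shrinks the sets, but if unshared sites vanish proportionally faster, r falls and that fraction grows. The two enrichment tests increasingly examine the same sites.

Human tyrosine kinases in GPS 5.0 behave this way between false-positive rates of 15% and 4%. Thus 4% buys fewer false positives with less distinct sets, while 15% makes the opposite trade, with no established gain in finding the true kinase.

It follows that we should test flow-responsive enrichment at both rates and split the leading kinases' counts into c, x and y. Wherever c carries the signal, we keep every kinase sharing it as a candidate flow responder.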